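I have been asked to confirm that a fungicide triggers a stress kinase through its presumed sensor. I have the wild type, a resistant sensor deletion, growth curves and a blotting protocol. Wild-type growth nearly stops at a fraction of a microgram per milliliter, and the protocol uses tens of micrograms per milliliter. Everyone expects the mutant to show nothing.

That dose is around a hundred times what stops growth, so the mutant might signal despite its resistance. Fludioxonil can require its sensor at 1 and 10 times the wild-type IC90, the dose giving 90% growth inhibition, yet partly bypass it at 100 times. My system's threshold could differ. I will estimate the IC90 from the curves and treat both strains with vehicle and those three multiples. Then I will judge dependence at the lowest doses that clearly activate wild type, and report the range where it holds.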